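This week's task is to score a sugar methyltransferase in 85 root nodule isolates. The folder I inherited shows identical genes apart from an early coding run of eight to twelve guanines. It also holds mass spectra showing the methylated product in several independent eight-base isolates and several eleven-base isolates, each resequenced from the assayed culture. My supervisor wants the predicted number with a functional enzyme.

Can I simply go by reading frame? I would hesitate if any in-frame length lacked evidence of activity, because gaining or losing even one residue can stop an enzyme working. But the only in-frame lengths in my set are eight and eleven, and the spectra show product for both. This enzyme evidently tolerates the extra residue, so the usual rule is fine.

I will score eight and eleven ON, score the frameshifted nine, ten and twelve OFF, and send my supervisor the ON total as a single number.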